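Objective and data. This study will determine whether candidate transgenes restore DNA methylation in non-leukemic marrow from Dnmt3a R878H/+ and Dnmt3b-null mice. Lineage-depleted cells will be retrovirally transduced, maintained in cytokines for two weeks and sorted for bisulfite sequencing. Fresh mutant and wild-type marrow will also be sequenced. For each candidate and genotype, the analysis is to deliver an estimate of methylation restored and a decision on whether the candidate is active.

Primary comparison. Each candidate will be compared with empty-vector cells from the same donor, transduced in parallel, cultured identically and sorted on the same day. In both genotypes, two weeks with empty vector alone leaves hypomethylated regions more methylated than in fresh mutant marrow. A fresh baseline would therefore inflate the estimates and could make inactive candidates appear partly active.

Regions and references. Fresh mutant versus wild-type marrow will define one set of hypomethylated regions per genotype, to be scored in every arm. A parallel wild-type DNMT3A1 arm will serve as the positive control. Empty vector minus fresh mutant will be tabulated separately as background gain.

Sample size. Donor numbers will be based on the gap between day-14 empty-vector cells and fresh wild-type marrow, since that is the range left in which to observe rescue.

Estimate and decision. Restored methylation will equal the candidate's regional mean minus the matched empty-vector mean, with the donor as the replicate. A candidate will be declared active when the confidence interval for that difference, adjusted for the number of candidates, lies above zero.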